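Near a ceiling, you can remove most of an input and hardly change the output. Consider chemically tagging a cysteine inside an ion channel. Cut the active reagent tenfold from millimolar levels, and tagging may slow only twofold, probably because the reaction mostly waits for the channel to expose the site.

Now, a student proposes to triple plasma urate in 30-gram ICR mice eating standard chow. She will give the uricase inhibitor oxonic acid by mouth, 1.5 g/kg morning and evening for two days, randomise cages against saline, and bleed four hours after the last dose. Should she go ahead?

She is cutting something that may be present in excess, and until the excess is gone, little happens. For reagent, read active uricase; for tagging, read urate disposal. The mechanisms differ, but enough enzyme probably escapes inhibition to keep pace. Her treated mice could look just like controls.

Laboratories disagree here, so she should check, without extrapolating from injections. Have her sample at one, two, four and eight hours after saline, inhibitor, the precursor inosine, or both. Adding 1.5 g/kg inosine per dose gives only around 120 µM, so she mustn't count on more. She could also pilot seven days of oral inhibitor alone, 250 mg/kg daily, which can work in Kunming mice, provided she looks for accompanying kidney damage.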